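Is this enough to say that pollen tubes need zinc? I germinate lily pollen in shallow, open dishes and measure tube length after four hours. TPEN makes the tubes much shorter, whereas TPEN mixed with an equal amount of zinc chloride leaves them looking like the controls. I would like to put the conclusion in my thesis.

Not yet. In air, TPEN strips even tightly bound Cu(I), because oxygen traps it on the chelator as Cu(II). Zinc loading blocks that too, so tubes would recover whichever metal they needed.

Compare vehicle, TPEN, PSP-2 (a cell-permeant, Cu(I)-selective chelator), and PSP-2 preloaded with equimolar Cu(I), at doses your pollen tolerates. If PSP-2 shortens tubes and its loaded form does not, copper is implicated. If only TPEN works, and you confirm that PSP-2 lowered copper in pollen, zinc becomes more plausible, though manganese and iron remain candidates.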